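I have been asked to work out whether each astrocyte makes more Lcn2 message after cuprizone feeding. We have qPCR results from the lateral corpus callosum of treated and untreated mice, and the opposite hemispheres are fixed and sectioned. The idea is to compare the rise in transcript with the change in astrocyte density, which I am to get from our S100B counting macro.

Everything rests on my denominator. S100B catches nearly all GFAP-positive cells at the demyelinating midline, but laterally it can miss roughly a third. If that share shifts with treatment, I will mistake it for altered expression per cell. The evidence is thin, so I will stain spare lateral sections from both groups for S100B, GFAP, SOX10 and DAPI. Excluding SOX10-positive oligodendroglia, I will divide each marker's count by the number of cells carrying either. I want the marker whose fraction stays high and steady, probably GFAP, even if that means counting by hand.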